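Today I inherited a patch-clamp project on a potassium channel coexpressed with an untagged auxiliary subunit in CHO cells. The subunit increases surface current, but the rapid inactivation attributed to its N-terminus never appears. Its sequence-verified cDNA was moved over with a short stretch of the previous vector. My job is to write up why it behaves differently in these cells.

Before blaming the cells, I need to know that the terminus exists. Leftover upstream bases may favor an internal start, yielding a subunit that still associates but cannot inactivate the channel. I will reclone without them, preserving residue two, and build a deliberate truncation starting at any early internal methionine. I will compare old, cleaned and truncated versions by recording and on a blot resolving 1–2 kDa. If only the cleaned version runs higher and inactivates, the construct explains our result. Many leaders are harmless, so this remains a suspicion until tested.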